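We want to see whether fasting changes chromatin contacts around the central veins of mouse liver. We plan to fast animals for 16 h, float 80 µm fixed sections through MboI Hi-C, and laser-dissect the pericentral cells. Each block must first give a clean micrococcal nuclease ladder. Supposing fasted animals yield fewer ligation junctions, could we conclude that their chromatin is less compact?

Your reagent has to cross several layers of fixed cells, and your quality check uses a different reagent. When entry is limiting, yield reports how permeable each specimen is. In whole flatworms, for instance, deep cells label weakly for RNA until a clearing solution is applied, which possibly loosens the tissue. Their dimness is no evidence that they lack the RNA.

Here, chromatin that MboI leaves uncut can't form junctions. Both groups would yield too few, and any change in permeability with fasting could pass for a change in folding, so the conclusion wouldn't follow.

MboI digests liver poorly above about 10 µm. Micrococcal nuclease still works in thicker sections, perhaps because it is smaller, so its ladder vouches only for fixation. Fix small blocks in 1% paraformaldehyde for 4 h at 17°C and cut at 8–10 µm. These sections withstand the hour in 1.2% SDS at 65°C. Before comparing contacts, confirm on a gel that MboI itself gives a similarly shortened smear in both groups.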